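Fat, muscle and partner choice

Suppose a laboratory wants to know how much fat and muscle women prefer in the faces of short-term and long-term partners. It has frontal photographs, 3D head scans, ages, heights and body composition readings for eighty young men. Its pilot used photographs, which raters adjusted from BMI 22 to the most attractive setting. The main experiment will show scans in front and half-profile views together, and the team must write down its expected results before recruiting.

The pilot optimum should not be copied into the prediction, because preferred weight depends strongly on presentation. Expect women to slim a frontal photograph by roughly one BMI unit from 22, yet leave a two-view 3D face near its starting weight. By comparison, replacing the raters or the men used to build the transform changes little.

1. Base the forecast on two-view 3D data, even from other raters. If only the photographic pilot is available, add about 1.4 units to its mean. This choice matters most.

2. Make separate fat and muscle transforms, since BMI mixes the two. Rank the men on each component, controlling for age, height and the other component, and average about ten faces at each extreme. Produce fifteen steps across ±4 units using new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype).

3. Have every rater adjust both formats in randomized blocks. The average of their 3D-minus-photograph differences is your own offset. Include front-only 3D if you need to distinguish viewpoint from rendering.

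4. Compare each format with BMI 22 before pooling. Otherwise, slimming that occurs only in photographs can pass for a general taste for leanness.

5. Contrast short-term with long-term settings within each format, and test the interaction with format. Expect roughly half a unit more muscle for short-term partners and little change in fat. Such a contrast can hold even when absolute settings move.

6. Examine any mean near the slider's centre, because indifference produces one too. Plot the trials, confirm that raters can see the transform, or shift the range.

The suggested offset comes from one laboratory and a few young white male faces. Its cause is unresolved, and neither format is known to reflect everyday preferences better. Measure it again for women's faces, bodies, other populations or other starting weights.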